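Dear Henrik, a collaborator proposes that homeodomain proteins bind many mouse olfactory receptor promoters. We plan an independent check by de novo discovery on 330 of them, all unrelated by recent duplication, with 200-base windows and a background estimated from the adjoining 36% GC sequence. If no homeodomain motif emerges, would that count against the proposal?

Too few sequences would be the common objection, but 330 distinct promoters is a respectable set. The trouble is that your null hypothesis already predicts plenty of the thing you are testing for. Where expectation and signal resemble each other, a real excess looks slight, and it is swamped once you pay for searching all possible patterns.

Homeodomain sites are AT-rich, like your adjoining sequence, so this search can come up empty even though they are enriched and conserved. You would be doubting your collaborator on a result that fits either view.

It would count for very little. Repeat the search with a background built from every mouse promoter, which recovers the motif that the local model conceals, and pool both sets of candidates with the known homeodomain matrices. Only then control for composition. Measure enrichment against dinucleotide-preserving shuffles, positional preference against an equal upstream window, and conservation against the other promoter bases, correcting for the number of motifs. Base your answer to your collaborator on those three tests.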